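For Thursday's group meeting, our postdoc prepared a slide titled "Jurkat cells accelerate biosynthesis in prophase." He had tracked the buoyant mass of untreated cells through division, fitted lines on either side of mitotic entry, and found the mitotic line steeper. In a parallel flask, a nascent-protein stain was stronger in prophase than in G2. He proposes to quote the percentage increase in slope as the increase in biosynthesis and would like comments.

Reading the slope as biosynthesis and citing a translation assay in support is the usual approach, but it overlooks mitotic swelling. Cells enlarge by roughly 10–20% after entry, and solutes accompanying the water may add buoyant mass. So little growth occurs in a quarter of an hour that a few tenths of a percent of cell mass can explain a conspicuous acceleration. Translation can rise simultaneously without causing it, so his stain does not settle the matter.

Before keeping that title, he should do the following.

1. Repeat the minute-by-minute weighing with vehicle and with EIPA, which inhibits sodium–proton exchange. Begin at 10 µM, one to four hours ahead of mitosis, and maintain it.
2. Adjust the dose until volume or density confirms that swelling is suppressed while G2 growth continues normally. Any entry marker that depends on swelling needs independent validation.
3. Fit the final 30 minutes of G2 and the first 15 of mitosis, dividing each slope by that window's mean mass. Confirm with sliding 4–10 minute fits that the second window precedes the slowdown towards metaphase.
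4. Compute mitotic-to-G2 ratios cell by cell. The EIPA rate better represents net biosynthesis, and subtracting the mean EIPA ratio from the mean vehicle ratio estimates the swelling-associated share.
5. Pulse both conditions with O-propargyl-puromycin for ten minutes. Compare prophase cells, positive for phospho-histone H3 and cyclin A, with G2 cells in the same sample. Avoid mitotic arrest, which depresses growth.

Should the excess disappear with translation intact, the slide should report swelling-associated mass gain and show translation separately. A fall in both is inconclusive. An excess that withstands verified inhibition makes his title more plausible. Accumulation should still stall around anaphase.

This control has had little testing, and cell stocks differ, so he needs his own measurement. EIPA also alters intracellular pH and macropinocytosis, and the comparison neither proves ion uptake nor accounts for secretion.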